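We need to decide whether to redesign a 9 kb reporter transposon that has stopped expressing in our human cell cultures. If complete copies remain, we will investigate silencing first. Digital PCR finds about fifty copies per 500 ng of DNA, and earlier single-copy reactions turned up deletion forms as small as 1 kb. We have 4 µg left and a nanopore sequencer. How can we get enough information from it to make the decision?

Your decision depends on long copies surviving amplification. Compounding guessed efficiencies suggests that deletions will swamp them, but this is much too pessimistic for short, purified rounds. Fractionating first would waste scarce material.

Set up six 500 ng reactions with LongAmp Taq and outer primers. Run six cycles and clean with 1.0× beads. Attach unique molecular identifiers (UMIs) and universal tails in two nested cycles, then clean at 0.9×, checking that 1 kb fragments survive.

**Now run four rounds of ten cycles with universal primers, extending for ten minutes at 65°C. Between rounds, clean with 1.0× beads, elute in 30 µl and carry 10 µl into fresh mix.**

Sequence, remove chimeric UMI pairs, and build consensuses from about 15 reads each. Merge similarly sized sequences above 99.5% identity.

Intact sequences recurring across reactions justify investigating silencing. If you find only deletions, check the leftover DNA by limiting dilution before redesigning. Recovery is only about one copy in eight, and identical copies merge, so avoid reporting an exact intact percentage.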